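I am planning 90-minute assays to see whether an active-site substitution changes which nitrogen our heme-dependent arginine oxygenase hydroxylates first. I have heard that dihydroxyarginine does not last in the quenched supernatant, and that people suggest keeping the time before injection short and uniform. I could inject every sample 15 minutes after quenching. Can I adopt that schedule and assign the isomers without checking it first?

The schedule is a sensible first attempt, but the assignments still need checking. At room temperature, dihydroxyarginine vanishes within a week while monohydroxy signal builds. Spontaneous reversion is the best explanation, and it could also operate during your incubation.

Measure each isomer against an internal standard in sealed, protein-free aliquots immediately, after 90 minutes and after a week on the bench. A 90-minute gain that explains an isomer's fresh level, with dihydroxyarginine falling, points to breakdown. Start using the 15-minute schedule, and withhold the assignments until you have made that comparison.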